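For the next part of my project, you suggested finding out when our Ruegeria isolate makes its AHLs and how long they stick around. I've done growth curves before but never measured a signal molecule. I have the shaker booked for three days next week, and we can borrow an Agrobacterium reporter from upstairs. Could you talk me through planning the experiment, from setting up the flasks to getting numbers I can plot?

Run a normal growth curve, freezing supernatant at each point to assay afterwards. Record pH too, because AHLs break down faster as cultures turn alkaline.

1. This week, test the reporter with a synthetic AHL, ideally matching your isolate's, and ask upstairs about antibiotics. I'm assuming it uses lacZ. Start three independent precultures two days ahead.

2. Wash the cells to remove carried-over signal, then inoculate three 500 mL flasks containing 100 mL marine broth at OD600 0.01. Shake at 180 rpm at your usual temperature. Include sterile broth spiked with AHL to measure chemical decay.

3. Sample every three hours through growth, then at 24, 36, 48 and 72 hours. A second set started twelve hours later covers the night.

4. Each time, measure OD and pH, then spin down 2 mL. Extract 1 mL of supernatant twice with equal volumes of ethyl acetate containing 0.1% acetic acid, immediately or after storage at minus 80°C.

5. Dry the extracts, redissolve in reporter medium, and incubate serial dilutions with the reporter at 28°C alongside standards and blanks. Measure beta-galactosidase with ONPG, using only unsaturated readings.

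6. Plot AHL equivalents, OD and pH against time. The decline gives an apparent half-life, since production may continue. Loss faster than in sterile medium at matching pH suggests biological removal.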